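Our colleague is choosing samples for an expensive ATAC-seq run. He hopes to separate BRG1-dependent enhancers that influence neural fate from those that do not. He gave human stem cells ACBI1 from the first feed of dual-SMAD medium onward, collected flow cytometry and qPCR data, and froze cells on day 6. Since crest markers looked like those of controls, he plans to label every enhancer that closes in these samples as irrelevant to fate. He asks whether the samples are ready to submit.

Hold the submission, because those labels assume that the enhancers were disabled while fate was being decided. Even a rapid degrader, given with the cue, can leave BRG1 or the chromatin it opened working through the first hours. An enhancer could do its job then, close later, and be wrongly labeled irrelevant.

He should establish the schedule with inexpensive readouts first.

1. Begin 0.5 µM ACBI1 or DMSO a full day ahead of induction and continue daily. Verify on day 0 that BRG1 is depleted and OCT4 and NANOG persist.
2. Keeping the end fixed, move the start to day 0, 1, 2 or 3.
3. Keeping the day −1 start fixed, withdraw compound on those days and check that BRG1 returns.
4. Score NGFR-positive, SOX2/PAX6 double-negative cells, plus PAX3 and MSX1, on days 6 and 9.

The window may differ in his line, so these results should guide sampling. He can then sequence vehicle, pretreated and late-start cultures at induction and within that window. Sites that close early only under fate-changing schedules become candidates for direct testing.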